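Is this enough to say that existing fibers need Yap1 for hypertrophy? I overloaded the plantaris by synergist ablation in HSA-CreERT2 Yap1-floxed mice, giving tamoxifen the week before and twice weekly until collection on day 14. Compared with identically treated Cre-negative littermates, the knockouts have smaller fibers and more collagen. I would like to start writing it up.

You could be blaming fibers for a progenitor problem. HSA turns on in differentiating satellite cell descendants, so your later doses may have deleted Yap1 there, and poor fusion produces both your findings.

Treat this cohort as a combined knockout. Repeat with five daily doses, a two-week gap, then surgery without further tamoxifen. Verify loss in unoperated muscle and measure Yap1's return in situ, since considerable re-expression could mask a fiber requirement.

Evidence here is slim and others' experience differs, so look for recombination yourself in sorted differentiating myogenic cells around days 3–7.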